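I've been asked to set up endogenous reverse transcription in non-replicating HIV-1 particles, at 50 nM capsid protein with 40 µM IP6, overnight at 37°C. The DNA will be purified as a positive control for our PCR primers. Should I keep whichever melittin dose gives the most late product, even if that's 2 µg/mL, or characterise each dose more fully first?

I'd be choosing a condition by its final output, which can't tell me what sustained that output. Where two supports each suffice, removing one makes it look idle. A lipid anchor, for instance, can hold a poorly assembling lamin protein at the nuclear rim and hide its defect.

The corresponding worry here is that below about 2.5 µg/mL melittin, late DNA can form without added IP6, possibly because leftover membrane protects the core. That would mislead me if I were judging capsid stability or the need for IP6.

But I'm only making template. Purified DNA serves the primers equally well whatever held the core together during synthesis, so yield is the right criterion. I'll keep IP6 in every tube, incubate for 16 hours, measure late copies, and use the most productive dose.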